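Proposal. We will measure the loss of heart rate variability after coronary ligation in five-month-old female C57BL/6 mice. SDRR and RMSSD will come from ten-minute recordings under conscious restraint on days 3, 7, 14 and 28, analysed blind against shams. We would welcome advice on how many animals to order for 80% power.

Review. Your numbers depend on the expected drop, which cannot exceed the distance between the baseline and its floor. Where that distance is tiny, replication buys very little. Restrained C57BL/6 mice already have low variability, probably from sympathetic predominance, so even a large cohort could wrongly suggest that infarction has no autonomic effect.

Settle the strain first, by its baseline on your rig. C57BL/6 × 129/Sv F1 hybrids can start three to four times higher and fall by 60–80%. Findings elsewhere are mixed, so record a few unoperated mice of each background after your intended acclimatisation. If the hybrids are severalfold higher, switch, and size the groups from their spread. Assume a fall below 60%, since the effect against shams is an extrapolation. Expect to lose about half after infarction, and order two females for every infarcted survivor required.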